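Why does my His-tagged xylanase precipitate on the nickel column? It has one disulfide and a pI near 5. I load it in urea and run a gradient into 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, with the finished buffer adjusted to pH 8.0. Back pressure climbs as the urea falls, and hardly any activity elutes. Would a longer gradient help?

First try omitting that final adjustment. Arginine base lifts this buffer to around pH 10–10.5, which may itself discourage aggregation, so your acid could be cancelling the protection. A longer gradient would not restore it.

Bring the phosphate to 8.0, add the arginine afterwards, and simply note the reading. Run two small columns, one with this buffer and one with a portion titrated to 8, then compare total eluted activity at one assay pH before loading the rest. Support for this is limited, so let that result decide. Work cold and quickly, and only if your enzyme and resin tolerate alkali.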